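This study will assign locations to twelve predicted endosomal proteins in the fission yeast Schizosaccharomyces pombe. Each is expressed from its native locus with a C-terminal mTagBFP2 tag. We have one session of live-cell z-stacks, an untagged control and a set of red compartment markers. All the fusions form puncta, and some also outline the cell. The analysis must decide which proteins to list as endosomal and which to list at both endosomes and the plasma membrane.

No plasma membrane assignment will rest on mTagBFP2 alone. In budding yeast, many fusions to this tag show spurious surface signal that comes and goes between experiments. That evidence is qualitative, comes from one laboratory and does not cover fission yeast, so we will test our own strains. Our existing controls cannot do this, because a misdirected fusion would also exceed autofluorescence and overlap a membrane marker.

First, we will remake every fusion that outlines the cell with GFP, holding promoter, linker, terminus and copy number constant.

Second, we will image each pair side by side on at least three separate days and report the fraction of outlined cells by day, since pooling could hide intermittent signal. We will include an unrelated mTagBFP2 fusion, but a negative result from it will clear no candidate.

Third, we will apply the main decision rule. A protein will be listed at the plasma membrane only if the GFP version reproducibly appears there too. Outlines seen only with mTagBFP2 will be recorded as probable tag artifacts, and untested outlines as suspected artifacts. GFP can mislocalize in other ways, so agreement between tags will carry the most weight.

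Fourth, we will assess puncta independently, since they may be valid even when an outline is not. We will compare them with markers of endosomes and other punctate organelles in about 30 cells in each of three replicates. Colocalization will require a shared z-section and overlap exceeding half the punctum area.

Finally, we will divide colocalized by total puncta for each channel, using the channel with fewer puncta when brightness differs. Our targets are above 44% for the intended organelle and below about 5% for others, with late Golgi and early endosomes grouped. These conventions come from budding yeast, so we will check them with known marker pairs.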